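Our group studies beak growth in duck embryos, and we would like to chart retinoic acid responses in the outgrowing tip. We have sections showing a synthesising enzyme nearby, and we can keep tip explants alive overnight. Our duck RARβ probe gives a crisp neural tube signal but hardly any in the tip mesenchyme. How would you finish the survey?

The usual approach is to accept the neural tube as a positive control and call pale regions inactive, but this assumes that RARβ is equally responsive everywhere. That assumption fails in the late chick tailbud, where RARβ is weak during active signalling and Crabp2 reveals the response. Your mesenchyme needs its own test.

First, add targets with different response elements. Crabp2 is a sensible candidate because it uses DR1/DR2 and RARβ uses DR5. Make sure your clone is not Crabp1.

Next, divide matched tips among vehicle, RAR and RXR antagonists, disulfiram and all-trans retinoic acid for 24 hours. The chick doses of 5 µM antagonists, 1-10 µM disulfiram and 100 nM retinoic acid are starting points, so watch tissue health. Develop all treatments together for each probe and score the mesenchyme in sections.

Finally, survey intact beaks with whichever targets fade under blockade. Induction alone is insufficient, because normal expression could have another driver. Evidence from chick is qualitative and may not transfer to beak, so treat remaining blank areas cautiously.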